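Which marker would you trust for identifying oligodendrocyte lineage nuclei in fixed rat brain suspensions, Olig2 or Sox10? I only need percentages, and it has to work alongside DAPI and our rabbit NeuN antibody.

I'd go with Sox10, using a goat polyclonal. In brain it is essentially restricted to the oligodendrocyte lineage and persists from precursors to mature cells. Olig2 also labels some astrocytes, particularly in young or injured tissue, and can be weak in mature oligodendrocytes.

Start with retrieval in 10 mM citrate, pH 6, at about 80°C for 30 minutes, or whatever already works for your NeuN. Block in PBS with 5% donkey serum and 0.1% Triton, then incubate with both primaries overnight at 4°C, trying Sox10 at 1:100, 1:250 and 1:500. Use cross-adsorbed donkey secondaries at about 1:500, with Sox10 in the red channel, or far red if you have a camera, to reduce autofluorescence. Avoid goat serum and goat anti-rabbit secondary, since the anti-goat will bind both.

Pilot it on corpus callosum, where most nuclei should be positive, alongside cortex and a control without primaries. Sox10 and NeuN should show virtually no overlap. Score 500 to 1,000 DAPI nuclei per sample, and keep fixation short and consistent, because weeks in formaldehyde can weaken the signal and lower your percentage.

If Sox10 stays dim after retrieval, switch to a mouse or goat Olig2, a reasonable substitute in healthy adult rats. The widely used Olig2 antibody is rabbit, so it would need a separate aliquot.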